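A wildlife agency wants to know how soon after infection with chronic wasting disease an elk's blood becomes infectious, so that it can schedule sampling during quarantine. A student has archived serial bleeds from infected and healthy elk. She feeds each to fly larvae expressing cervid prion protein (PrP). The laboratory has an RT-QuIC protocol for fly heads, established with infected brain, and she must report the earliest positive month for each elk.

**1. Most people would first look for the earliest bleed giving RT-QuIC-positive flies. Why does that fail?**

Every bleed could appear negative. Infected brain produces both seeding and illness in PrP flies, whereas infected blood hastens climbing loss and death without detectable seeding. Success with brain does not validate the readout for blood.

**2. How should she score each bleed?**

She should feed it to PrP flies and non-PrP flies sharing the driver, alongside buffer, confirmed infected blood and uninfected blood matched for fraction, anticoagulant and storage. She then tests climbing as they age and fits a slope for each vial. A presumptive positive declines significantly faster than the uninfected control in PrP flies only. Shorter survival adds support, and negative fly RT-QuIC cannot cancel the call.

**3. Can the first positive month set the schedule?**

It can do so only provisionally. Blood may register within a few months, but early effects are weaker, and the evidence rests on few donors. She should check a fixed scoring rule on blinded known samples and confirm positives independently in elk material.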